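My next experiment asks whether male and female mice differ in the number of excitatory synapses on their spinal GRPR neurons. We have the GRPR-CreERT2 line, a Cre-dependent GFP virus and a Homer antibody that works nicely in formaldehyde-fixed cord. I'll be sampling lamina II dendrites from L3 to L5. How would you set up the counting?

Most people would stain for Homer and count the puncta inside GFP. On these cells that is likely to miss synapses, because many stain very weakly and some are barely detectable. Good staining elsewhere in the cord offers no protection.

Use a PSD95-tagRFP label, which picks out most spines, even where Homer is hard to see.

1. Deliver AAV9.flex.PSD95-tagRFP (4.95 × 10⁹ gene copies) together with AAV8.flex.GFP (2.58 × 10⁸) in 300 nl per spinal site.
2. After four to five days, inject 3 mg tamoxifen intraperitoneally, once or twice. Fix two weeks afterwards.
3. Exclude dendrites showing just one construct.
4. With presynaptic staining concealed, count tagged puncta in filled spines and shafts, then confirm their glutamatergic partners.
5. Compare spine density with GFP-only mice of each sex, in case surplus PSD95 alters synapses.

How far these counts differ from Homer counts remains unmeasured, so keep the same marker throughout. Compare males and females using each animal's tagRFP puncta per length of dendrite.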